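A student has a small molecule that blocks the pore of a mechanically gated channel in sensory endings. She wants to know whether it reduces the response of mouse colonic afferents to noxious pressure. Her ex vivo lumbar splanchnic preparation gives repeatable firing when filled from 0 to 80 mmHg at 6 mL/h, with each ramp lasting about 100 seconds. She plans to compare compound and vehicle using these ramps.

**1. When would a ramp like this miss an active drug?**

It can miss a drug that works by reducing neuropeptide release or signalling. A 100-second ramp is noxious, but the firing it evokes has no detectable substance P component, probably because too little is released in that time. Such drugs call for slow filling at 1 mL/h to 120 mmHg over about 10 minutes, normalised to a mild 40 mmHg ramp. Roughly a third of that response appears to depend on the peptide, although the supporting evidence is limited.

**2. Does that concern apply to her compound?**

It does not, because her molecule blocks a mechanically gated channel directly. Mechanotransduction operates as soon as the wall is stretched, so a brief ramp already engages the process she wants to inhibit. She has no need to wait for peptide to be released or to push the colon to 120 mmHg. Her planned stimulus is appropriate.

**3. How should she run and interpret the experiment?**

She should suppress contractions with atropine and nifedipine (10 µM each) and let resting activity settle. Next, she should repeat her usual ramp to 80 mmHg at 6 mL/h, with consistent recovery intervals, until the responses are stable. She should then apply compound or vehicle to separate preparations and repeat the same ramp with treatment still present.

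At each pressure, she should subtract resting firing and express the remainder as a percentage of that preparation's peak increase before treatment. She can then compare the pressure-response curves and their areas between groups. She should also compare the volume needed to reach each pressure, since altered compliance could change firing by itself.

A reduction relative to vehicle, with compliance unchanged, supports inhibition of afferent mechanosensitivity. If the curves match and the compound reached the endings, she can report no detectable effect at that concentration.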